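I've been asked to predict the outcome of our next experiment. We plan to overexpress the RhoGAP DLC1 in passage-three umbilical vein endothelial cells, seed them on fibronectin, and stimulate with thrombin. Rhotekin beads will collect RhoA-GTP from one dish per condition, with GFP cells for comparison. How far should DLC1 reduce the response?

My first thought is "a lot", but one dish gives one number, covering every part of every cell. A total barely moves when the part that changes is outweighed by parts that don't.

Biofilm assays have this trouble. Dissolving all the stain in a well adds the bacteria on the bottom to those ringing the air surface, and a heavy ring can conceal real growth below.

My equivalent of the well bottom is the membrane against the dish, where DLC1 is known to suppress Rho in these cells. Active RhoA elsewhere is my ring. So I expect little or no reduction on the blot, and we could wrongly write down that DLC1 doesn't restrain thrombin signalling.

Since basal activation can be blocked with the total intact, I need to watch that membrane directly. I'll coexpress dT-2xrGBD, which relocates to endogenous active Rho, and use total internal reflection fluorescence (TIRF) on coated glass. I'll take frames every 10 seconds, from 3 minutes before thrombin until 12 minutes after, and normalise each footprint to its own baseline. At 2 minutes I expect GFP cells to be up by roughly half, catalytically dead DLC1 cells to rise too, and wild-type DLC1 cells to stay nearly flat.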